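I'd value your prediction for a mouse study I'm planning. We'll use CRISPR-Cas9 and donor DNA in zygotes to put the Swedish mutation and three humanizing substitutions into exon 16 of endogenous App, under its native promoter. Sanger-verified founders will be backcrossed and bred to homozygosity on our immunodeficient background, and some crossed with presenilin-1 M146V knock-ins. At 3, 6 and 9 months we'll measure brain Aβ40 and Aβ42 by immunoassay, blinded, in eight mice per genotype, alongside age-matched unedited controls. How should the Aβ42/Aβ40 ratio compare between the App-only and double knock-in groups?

The Swedish mutation increases β-secretase cleavage, raising Aβ40 and Aβ42 together with little effect on their ratio. Presenilin-1 M146V acts at the subsequent γ-secretase step, reducing processive trimming and favouring Aβ42. That mechanism does not require an intact adaptive immune system.

One possible concern is that editing raises APP expression, so that excess protein drives the results. Unlike a multicopy transgene, however, these substitutions retain the native promoter and gene dosage, making a large increase unlikely. Both groups also carry the same App allele, and additional substrate would raise both peptides broadly in proportion. It would not explain a difference in ratio.

The immunoassay also relies on the right epitopes being present and accessible. Human-specific kits need the human N-terminal sequence, which the three substitutions supply in both knock-in groups, while the C-termini distinguishing Aβ40 from Aβ42 are unchanged. Unedited controls need a rodent-reactive assay to give meaningful values, but that does not affect this comparison. Aggregation could hide Aβ42 from a soluble extract, although reversing the result would require substantial deposition. That is unlikely at these ages with endogenous expression and no aggregation-promoting mutation within Aβ, and guanidine extraction would recover such material anyway.

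The double knock-ins should therefore have a higher Aβ42/Aβ40 ratio than the App-only mice, evident at 3 months and maintained at 6 and 9 months. A rough expectation is 1.5- to 3-fold, with a larger shift in M146V homozygotes than heterozygotes, reflecting more Aβ42 and unchanged or somewhat lower Aβ40.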